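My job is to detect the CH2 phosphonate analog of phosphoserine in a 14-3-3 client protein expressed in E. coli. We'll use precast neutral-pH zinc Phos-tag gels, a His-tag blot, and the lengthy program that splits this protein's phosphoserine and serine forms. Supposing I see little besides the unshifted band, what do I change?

That program was fitted to two known forms, and I'm asking it to reveal a different one. When a method has never been shown to display something, a blank says little about whether it's there. I might blame expression for a loss that happened in the gel.

In GFP, this analog can run far behind both forms, against what its pKa suggests, and blur on long runs. With the cause unknown, I can only suspect the same for another protein and gel chemistry.

So I'll try less time first. I'll run serine, phosphoserine and mass-spectrometry-confirmed analog standards for about a third, two thirds and all of the usual time, blotting each resolving gel whole. If the suspicion holds, the early gels should show a tight high band while the other two still overlap. I'll then adopt the shortest clear run and score that band in cultures with and without analog.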